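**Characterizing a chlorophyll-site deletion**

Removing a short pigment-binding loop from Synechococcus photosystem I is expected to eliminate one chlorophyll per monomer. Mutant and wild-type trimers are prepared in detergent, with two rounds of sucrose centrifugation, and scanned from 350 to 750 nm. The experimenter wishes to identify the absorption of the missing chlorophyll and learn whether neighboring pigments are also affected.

A reliable assignment needs difference spectra from two successive stages of purity. Even well-purified trimers may retain unequal quantities of loose carotenoid, whose signal at 350–520 nm can be as large as that of the deleted chlorophyll.

Measure an aliquot of each sample against a matched blank, at an absorbance near 0.8 at 680 nm. Dilute the rest twofold in sucrose-free buffer containing 0.05% dodecyl maltoside. Centrifuge both on new 10–30% sucrose gradients in that buffer at 240,000 × g for 12 hours, then measure the trimer bands again. Stronger detergent risks extracting integral pigments.

Scale all four baseline-corrected spectra as S = N × A/Q, where Q is the 550–750 nm area and N is the chlorophyll count, here one lower for the mutant. Plot both mutant-minus-wild-type curves together.

Only stable features exceeding the variation among wild-type preparations qualify for assignment. Carotenoid bands that fade beside a constant red difference indicate loose material, whereas a changing red difference suggests damage or free chlorophyll. Evidence that three gradients suffice is limited, so follow any partly reduced signal through another.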